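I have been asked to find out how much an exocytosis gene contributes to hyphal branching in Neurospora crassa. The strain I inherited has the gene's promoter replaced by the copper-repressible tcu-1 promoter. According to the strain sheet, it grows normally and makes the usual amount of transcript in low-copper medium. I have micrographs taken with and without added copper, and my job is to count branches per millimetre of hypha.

Before anything else, I need branch counts from the wild-type parent. My low-copper sample has lost the gene's native regulation and could already be a partial mutant, whatever its growth and RNA look like. These micrographs can show only what copper adds to that defect.

I will also make an add-back by integrating the gene, with its own promoter and terminator, into the conditional strain. Then I will grow all three strains together in both media, using independent cultures.

With W for untreated wild type, U for the unrepressed strain and R for the repressed strain, I will report the baseline U/W, the repression effect R/U and their product, R/W. If copper changes the parent's branching, I will first divide R by that fold change.

A confidence interval tight around 1 for U/W would justify the original comparison. A shifted baseline that the add-back corrects would implicate the gene even if copper does nothing more. Failed rescue would send me looking for a second mutation, a construct effect or a bad add-back. I will confirm the answer in another transformant.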